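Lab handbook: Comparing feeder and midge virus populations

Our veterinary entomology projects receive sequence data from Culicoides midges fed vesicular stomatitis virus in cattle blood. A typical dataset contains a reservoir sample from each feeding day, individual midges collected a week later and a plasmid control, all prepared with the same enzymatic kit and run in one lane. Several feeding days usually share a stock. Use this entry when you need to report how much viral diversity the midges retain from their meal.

Most people begin by dividing midge diversity by reservoir diversity. That assumes equal error backgrounds, but RNA from blood can carry false G>U calls that inflate a batch's diversity severalfold. Step 3 is the essential check.

1. Call each sample separately at matched depth, keeping rare variants, because much of the real input variation may lie below 1%. Estimate background from the plasmid, remembering that it cannot reveal damage acquired in blood.
2. Count all twelve substitution types. For each X>Y, also divide Y bases at consensus X sites by the total depth there. Keep G>U and C>A separate, since pooling blurs the signal. Orient calls to the genome: this virus is negative-sense, so genomic G>U appears as C>A against a positive-sense reference.
3. Compare the spectra of every reservoir, the midges and any blood-free stock, and plot calls by position, colored by type. Rare, scattered G>U enriched only in reservoirs suggests damage. An excess in all libraries points to something shared, such as preparation. Do this even when replicates agree, because a whole batch can be biased. Enzymatic fragmentation cannot prevent earlier damage, and errors already in cDNA can pass quality, mate-overlap and strand-bias filters.
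4. Leave the data uncorrected if spectra are similar. The evidence comes from a little work on one mosquito-borne virus, guanine oxidation is only the suspected cause, and the following remedies are precautions.
5. Replace an affected baseline with a clean reservoir from the same stock, or sequence that stock, because this preserves real G>U variants. Otherwise, remove G>U within the frequency range showing the excess from both reservoirs and midges. Label those calls uncertain, as some may be genuine.
6. Recompute every metric with and without G>U, including those based on raw counts, which variant filtering leaves untouched. Per-site nucleotide diversity is approximately 1 − Σp², with p denoting each allele's frequency. Check that same-stock reservoirs now agree better and whether the difference from midges remains.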